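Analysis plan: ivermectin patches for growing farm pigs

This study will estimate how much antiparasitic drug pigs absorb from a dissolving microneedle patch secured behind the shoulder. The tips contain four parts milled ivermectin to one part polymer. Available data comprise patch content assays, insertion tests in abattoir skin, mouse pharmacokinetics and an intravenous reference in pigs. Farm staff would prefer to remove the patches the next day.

**Primary factor.** Animals will be allocated to 24, 48 or 96 hours of wear. Tips this rich in insoluble drug can remain attached for days in living pig skin, despite dissolving quickly in wet excised tissue. Next-day removal could therefore leave virtually no depot. This expectation rests on limited minipig evidence, so these arms will test it in farm pigs.

**Measurements.** Used patches will be examined microscopically and assayed along with dressings and skin wipes. Plasma will be collected just before removal, closely afterward, daily for a week and then weekly. Application sites will be assayed at the end.

**Estimation.** For each arm, the absorbed fraction will equal the area under the plasma curve per milligram loaded, divided by the corresponding area per milligram given intravenously. Load minus recovered drug will be reported only as a ceiling.

**Decision rule.** We will recommend the briefest tolerated wear that combines absent tips, a plateau in residue and continued exposure. Surviving tips will prompt longer wear and in vivo imaging to exclude shallow insertion.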